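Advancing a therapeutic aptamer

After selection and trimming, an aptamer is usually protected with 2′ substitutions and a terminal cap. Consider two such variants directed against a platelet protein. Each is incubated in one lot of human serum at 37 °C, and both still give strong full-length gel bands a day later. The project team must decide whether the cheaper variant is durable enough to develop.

This result cannot settle the choice. Half-lives may vary more than tenfold among human sera, so mild serum conceals weaknesses while reactive serum fails useful molecules. Test both variants in at least three separate sera, without heat inactivation, sampling from five minutes to 24 hours. Run a chemically similar, clinically validated aptamer, such as unPEGylated pegaptanib, alongside them. Within each serum, divide each variant's half-life by that standard's. Favor a variant scoring at least one in reactive serum and lasting adequately in the rest. This guideline is not formally validated, so repeat close comparisons.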